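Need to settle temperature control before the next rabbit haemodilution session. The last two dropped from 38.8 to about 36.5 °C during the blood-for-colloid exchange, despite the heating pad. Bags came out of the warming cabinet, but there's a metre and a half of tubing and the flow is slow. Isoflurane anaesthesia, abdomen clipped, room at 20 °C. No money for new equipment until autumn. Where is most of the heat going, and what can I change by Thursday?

Most of the heat is probably leaving through the clipped abdomen, ears and other exposed surfaces, while isoflurane dilates skin vessels and reduces heat production. The fluid contributes too, since at slow flow it arrives near room temperature. Each 100 ml at 20 °C costs a 3 kg rabbit about 0.7 °C, so it becomes a major loss if you exchange 200 ml or more.

For Thursday, warm the room to 25 or 26 °C and start active warming at premedication. Put foam or towels under the pad, cover the trunk, feet and ears with fleece and bubble wrap, and leave the catheter sites accessible. Clip only what you need, use warm skin prep and keep the fur dry. Keep isoflurane and fresh gas flow as low as anaesthetic depth and your circuit safely allow.

Warm the line close to the rabbit by coiling its last stretch in water at 39 to 40 °C, keeping connectors dry and insulating the short remainder. Running it under the covers against the pad also helps.

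Check the pad's actual surface temperature beforehand, aiming for 38 to 40 °C, and record core temperature every five minutes. Below 38 °C, add wrapped bottles of water at about 40 °C. If you can borrow a forced-air warmer, that's the best backup.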